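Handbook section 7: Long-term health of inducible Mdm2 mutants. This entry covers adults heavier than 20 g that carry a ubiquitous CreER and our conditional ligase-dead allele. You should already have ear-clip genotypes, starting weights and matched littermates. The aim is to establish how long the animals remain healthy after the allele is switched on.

1. Give tamoxifen subcutaneously under an approved protocol. Intraperitoneal dosing in oil can devastate the p53-primed gut, making viable mutants appear inviable.
2. Use 3 mg once, then 2 mg daily for three days, because this schedule recombines similarly by either route.
3. Never treat healthy controls as proof of harmless dosing, since the injury also requires the mutation.
4. Verify switching by allele-specific PCR and p53 accumulation, so that weak induction cannot explain survival.
5. Begin with a few animals and daily weights, as this advice rests on limited evidence.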